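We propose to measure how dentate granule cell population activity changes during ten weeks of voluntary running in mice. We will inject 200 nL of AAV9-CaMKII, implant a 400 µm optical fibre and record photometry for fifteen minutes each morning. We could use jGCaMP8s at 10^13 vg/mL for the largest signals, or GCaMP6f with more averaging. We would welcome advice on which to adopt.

Review: The proposal treats a molecule that binds inside the working cell as a passive observer. Binding can change function, and the best-known probe need not be the gentlest. SiR-actin, for instance, can deform living HeLa cells, probably by stabilising the filaments it stains.

Here the indicator could raise granule cell excitability, and you would credit the growing signal to exercise. Collecting the light through a fibre does nothing to prevent that.

Strong expression of jGCaMP8s or GCaMP6s in these cells can cause generalized seizures, sometimes fatal with jGCaMP8s. They typically come at weeks 6–8, and reportedly begin at weeks 2–4 with implanted fibres. GCaMP6f rarely causes them, which justifies its smaller signal. Adopt it, and find the lowest usable dose in a ten-week pilot with fibres in place. Your morning sessions could miss seizures, so record 24–48 hours of video-EEG weekly from the start, including GFP controls. Compare runners with sedentary mice at matched times after injection.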